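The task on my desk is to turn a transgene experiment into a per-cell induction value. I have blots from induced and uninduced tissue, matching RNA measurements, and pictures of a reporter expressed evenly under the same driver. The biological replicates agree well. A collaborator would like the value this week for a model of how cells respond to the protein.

The usual shortcut assigns the blot ratio, B, to every cell, but an even reporter cannot guarantee that our protein accumulates evenly. A few strong responders could produce the same band. How often that happens is unclear, so I will check.

I will stain matched induced and control tissue for our protein, counting all cells with a nuclear counterstain. A shared shift justifies using B. Otherwise, I need the fraction, f, exceeding a control-based threshold. Assuming similar cells and no change in the rest, I will send my collaborator both f and the responders' ratio, 1 + (B − 1)/f.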